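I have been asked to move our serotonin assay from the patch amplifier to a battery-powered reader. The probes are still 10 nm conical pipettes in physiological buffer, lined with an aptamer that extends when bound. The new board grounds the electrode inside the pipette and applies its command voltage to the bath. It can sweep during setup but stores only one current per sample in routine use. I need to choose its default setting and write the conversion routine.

A rectifying pore reports aptamer switching mainly through its smaller current. Extension thins out the layer's charge and probably makes it more permeable to ions. Both changes lift the low branch, but they work against each other on the high branch. If I picked the bigger current to suit the cheap electronics, I could lose nearly all the response.

I need to be careful about signs. The low branch normally occurs with the pipette interior positive relative to the bath. This board drives the bath, so I expect to need a command of −0.5 V. I will confirm with a sweep that this gives the smaller magnitude.

My routine will compute |I|/|Iblank| − 1 and look it up on an empirical standard curve. Serotonin should raise it. The whole change may be only around a tenth, so the board must resolve much less than that.

I cannot assume exact cancellation from such a narrow evidence base. During setup, I will sweep at every standard, looking for weakening rectification, a nearly steady high branch and no response from a scrambled probe.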